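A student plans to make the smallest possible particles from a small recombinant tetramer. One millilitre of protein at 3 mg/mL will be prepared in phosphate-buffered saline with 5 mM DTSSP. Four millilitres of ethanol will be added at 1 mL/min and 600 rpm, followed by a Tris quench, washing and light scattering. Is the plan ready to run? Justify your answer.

The plan lets covalent bonding proceed during aggregation. Aggregation involves many reversible contacts, and making them irreversible can favour larger assemblies.

Here ethanol supplies the contacts and DTSSP probably bridges them, although that mechanism is unproven. The particles will be larger than necessary, and the student could mistake their diameter for the protein's minimum.

The plan therefore needs revising. DTSSP present during desolvation increases size with dose, and the smallest particles are those formed in its absence. The student should keep the ethanol addition but omit the crosslinker, pellet at 15,000 × g for 15 minutes, and redisperse by sonication in 1 mL of amine-free buffer. DTSSP is then added to 5 mM for one hour at 4 °C and quenched with 30 mM Tris for 15 minutes. Recovery should be measured after washing, because unfixed cores can redissolve.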